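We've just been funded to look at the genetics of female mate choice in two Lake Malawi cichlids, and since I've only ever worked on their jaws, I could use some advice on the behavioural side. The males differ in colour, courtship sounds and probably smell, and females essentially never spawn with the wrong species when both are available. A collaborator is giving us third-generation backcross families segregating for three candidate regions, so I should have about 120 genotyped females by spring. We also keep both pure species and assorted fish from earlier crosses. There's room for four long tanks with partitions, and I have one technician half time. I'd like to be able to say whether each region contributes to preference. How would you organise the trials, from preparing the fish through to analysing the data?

I would measure graded preference in repeated trials, and pilot first to find males that your females will divide their time between. Third-generation backcrosses are about 94% recurrent species, so given two pure males, they may all choose that species even if a region has a real effect.

Before spring, try pure and spare backcross females with different pairs, including hybrid males from your earlier crosses. Aim for a pairing where noncarrier types give roughly 60 to 75% of their attention to one side. A recurrent species male against a hybrid is a good start. If everything stays one-sided, ask your collaborator now about F2s, whose intermediate background should expose effects better.

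PIT tag the females and hold them away from males at 25 to 27 °C on a 12 hour day. Test them when ripe, judged by a full belly and swollen papilla. Put size-matched males at opposite ends, each with sand and a shelter, and give them a couple of days to become territorial. Use clear, perforated partitions so that colour, sound and smell are all available, and rotate through at least eight male pairs.

Allow 15 minutes to settle, then film for 30. Test each female three times with different pairs, balancing sides and keeping the technician blind to genotype. That is 360 trials, or 45 testing days at eight a day, so allow four to six months given ripeness. Automate tracking, score responses to courtship too, and set your rule for excluding inactive females beforehand. Check a subset against real spawnings, using grids that only females can pass and paternity testing. That is too slow for everyone, but becomes the better assay if association time predicts spawning poorly.

Fit all three genotypes together in a mixed model of time share, with female, family and male pair as random effects, correcting for three tests. With about 60 carriers per region, you can detect roughly 0.6 standard deviations, so report confidence intervals and treat interactions as exploratory.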